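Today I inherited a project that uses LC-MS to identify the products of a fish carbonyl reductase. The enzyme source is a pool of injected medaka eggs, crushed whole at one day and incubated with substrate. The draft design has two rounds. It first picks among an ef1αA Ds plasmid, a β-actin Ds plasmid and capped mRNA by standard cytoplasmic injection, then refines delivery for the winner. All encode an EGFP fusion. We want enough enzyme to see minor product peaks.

A whole-egg extract contains protein made outside the embryo as well as inside it, whichever instrument reads the reaction. That makes yolk injection useful to me, and it undermines the two-round design. These constructs perform about equally in cytoplasm, so I could easily discard ef1αA, the only one that gains substantially in yolk. It should rise about 3.5-fold there, to roughly five times β-actin's yolk yield.

I will therefore plan production around ef1αA in yolk, but first cross all three constructs with both sites, since the expectation rests on just one reporter in one strain.

For production, each one-cell egg gets 2–4 nL in the yolk, containing plasmid at 10 ng/µL and Ac mRNA at 100 ng/µL. An extra quarter of eggs will offset the poorer survival. After a day at 28°C, I will crush the fluorescent ones, yolk and all, at 40 per 50 µL, and use the cleared supernatant.

I will rank conditions by product peak area per unit of protein, after subtracting uninjected controls, because fluorescent percentages conceal yield differences.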